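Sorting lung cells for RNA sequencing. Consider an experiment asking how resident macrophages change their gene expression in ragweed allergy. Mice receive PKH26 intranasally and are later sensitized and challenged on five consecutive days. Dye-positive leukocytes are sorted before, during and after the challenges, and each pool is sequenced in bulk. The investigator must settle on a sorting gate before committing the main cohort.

Most people would validate the gate on freshly labeled mice and again at the endpoint. Both can pass, as can saline controls, because dendritic cells may carry dye only during allergen challenge, even while monocytes and granulocytes remain negative. Their transcripts would then resemble a macrophage response.

Since evidence on timing is limited, pilot the gate in allergic mice early and late in the challenge week. Separate dendritic cells using CD64 and MerTK, record their labeled number and fraction, and exclude them. Labeled interstitial macrophages are plausible and need their own baseline.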